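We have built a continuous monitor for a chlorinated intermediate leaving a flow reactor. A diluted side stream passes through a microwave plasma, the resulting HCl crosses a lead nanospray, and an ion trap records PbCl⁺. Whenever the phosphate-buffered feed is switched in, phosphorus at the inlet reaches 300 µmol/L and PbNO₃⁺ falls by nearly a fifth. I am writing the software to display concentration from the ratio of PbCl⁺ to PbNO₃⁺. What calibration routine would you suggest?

Build the routine around the measured chlorine response, because that ratio will probably jump at every buffer switch even when concentration is steady. Phosphate diverts lead into PbH₂PO₄⁺, which appears to retain much of the ability to ionize HCl. Your denominator can therefore fall about three times as far as your numerator. This reflects lead's selectivity for chloride, which aqueous formation constants help anticipate, so it should matter in your source too.

1. Record the background with chlorine-free feed, since the lead salt may contribute chloride.
2. Pump a constant concentration of the intermediate while stepping phosphorus from zero to 300 µmol/L.
3. At each plateau, store the net PbCl⁺ signal as a fraction of its phosphate-free value. Take a full scan to look for new lead ions.
4. Have the software interpolate that fraction for the current phosphorus level, divide the net signal by it, and apply the clean calibration.
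5. Challenge the monitor with known additions to the real stream.

The product ion's reactivity has not been measured directly, and your hardware may change the size of the effect, so repeat the calibration whenever you alter plasma conditions.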